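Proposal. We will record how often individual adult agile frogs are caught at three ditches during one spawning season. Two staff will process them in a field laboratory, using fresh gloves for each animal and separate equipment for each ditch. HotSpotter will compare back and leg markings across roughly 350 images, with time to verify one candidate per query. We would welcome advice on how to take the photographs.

Review. Carrying infection between sites is already addressed by your gloves and separate equipment. The open issue is that a flat picture must capture markings on a shiny, uneven, flexible subject. Reflections and shadows enter such pictures as if they were pattern, and each change of pose reveals a different selection of the real marks.

Blotted frogs still show muscle and skin shadows in shade, sitting frogs conceal their legs, and swimming frogs keep moving theirs. With only one candidate checked, the resulting misses would understate how often individuals return.

Specify both submersion, to suppress the gloss and shadows, and gentle restraint, to make the leg markings repeatable. Rinse each frog separately. One worker should then hold it by the ankles, briefly covered by clean, amphibian-safe water in an unpatterned container, with its legs eased back but never twisted or pulled straight. The other should block direct light with an umbrella and photograph the entire animal through still water, square to its back, with the flash off.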